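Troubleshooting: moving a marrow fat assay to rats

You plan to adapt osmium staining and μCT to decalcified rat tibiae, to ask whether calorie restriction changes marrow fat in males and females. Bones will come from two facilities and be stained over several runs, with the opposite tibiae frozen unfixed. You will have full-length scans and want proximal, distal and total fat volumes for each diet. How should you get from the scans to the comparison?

A quick average of all the scans could mistake specimen damage for a diet effect, or miss a real one. In mouse tibiae, a ruptured proximal cortex goes with low proximal and total fat readings, while distal fat shows no detectable loss. A well-stained lower shaft therefore does not clear a bone. This is established in female mice with drug-expanded fat, so use these steps to check your rats.

1. Code the scans from both facilities, whatever their history. Before segmenting, set the contrast for the faint cortex and examine the proximal cross-sections.
2. Label each bone intact or ruptured. Require a broken wall, and do not count vascular canals or sparse staining. If all are intact, analyse as usual.
3. Tabulate ruptures by diet, sex, storage, transport and staining run, because uneven rates can skew the comparison.
4. Measure fat above and below the tibia-fibula junction separately, and add the two for the total.
5. Compare ruptured with intact bones in each region, matching diet, sex, strain and run as far as possible. Retain distal values from ruptured bones only if this comparison supports doing so.
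6. If one group has no intact bones, regard its proximal and total values as probably too low, and a finding of no difference as inconclusive. You can cross-check with Adipoq and Fabp4 qPCR on the frozen tibiae, remembering that these PPARγ targets need not follow fat volume under drugs that activate that receptor.
7. If you find ruptures, try shorter storage and no flights before analysis for the next cohort. These are only worth a try, since the cause is unknown and the evidence pointing to long storage plus air transport is thin.

Report sample sizes for each region and show the results with ruptured bones included as well. Base your conclusion about proximal and total fat on the intact bones.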